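Saturation-transfer difference NMR is used to identify the parts of a sugar that touch a protein. It reports only contacts whose signals remain sharp. An important one can smear into the baseline, probably as the sugar binds and lets go, leaving an incomplete map. Whenever detection imposes its own condition, the visible cases can pass for the full set.

**Worked case**

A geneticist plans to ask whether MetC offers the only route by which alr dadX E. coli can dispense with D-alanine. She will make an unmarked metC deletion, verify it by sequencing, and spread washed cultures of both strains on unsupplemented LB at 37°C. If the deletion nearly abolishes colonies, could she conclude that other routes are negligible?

Her routes are the contacts, and surviving on LB is the counterpart of staying sharp. A route that supplies little wall precursor probably leaves cells that burst. It would be absent from her map, and MetC would get too much credit.

Indeed, osmoprotective agar recovers roughly tenfold more escapees, and deleting metC need not significantly lower escape there, which suggests another route. She should plate both strains on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. After counts plateau, she should confirm colonies on the medium that produced them, and compare frequencies per viable cell on both media before excluding anything.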